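A hasty reader of a dim thioflavin T assay would conclude that few amyloid fibrils had formed. When amyloid-beta is mixed with a non-ionic amphipol polymer, however, fibrils can be plentiful while this dye barely glows, possibly because polymer covers the grooves where it binds.

Likewise, cells rich in an HIV envelope protein can stain faintly because a sugar chain overhangs the antibody's site. Antibodies directed elsewhere reveal the protein. In each case, an obstruction passes for a shortage.

**Worked case**

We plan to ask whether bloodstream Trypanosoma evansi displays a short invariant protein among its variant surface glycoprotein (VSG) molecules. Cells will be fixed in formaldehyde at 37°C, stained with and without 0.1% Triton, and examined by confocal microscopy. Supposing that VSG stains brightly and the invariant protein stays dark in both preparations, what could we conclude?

The evidence for absence would be a single probe's failure to bind on a crowded surface, and covered molecules give the same blank as missing ones. Here the antibody corresponds to the dye, and VSG to the polymer or sugar. We might therefore dismiss a protein that is present. Bright VSG shows only that the cover is accessible.

Here, whether the antibody gets past the cover may depend on how we fix the cells. In T. brucei, fixing at 37°C can erase staining beneath VSG, apparently by cross-linking the coat into a layer that Triton leaves intact. T. evansi may behave similarly, so withhold judgment until you have compared temperatures. Dilute a second sample with five volumes of ice-cold, glucose-containing buffer, wash it at 4°C, and fix in 3% paraformaldehyde for 10 minutes at 0°C. If warm fixation was responsible, staining should appear without detergent.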